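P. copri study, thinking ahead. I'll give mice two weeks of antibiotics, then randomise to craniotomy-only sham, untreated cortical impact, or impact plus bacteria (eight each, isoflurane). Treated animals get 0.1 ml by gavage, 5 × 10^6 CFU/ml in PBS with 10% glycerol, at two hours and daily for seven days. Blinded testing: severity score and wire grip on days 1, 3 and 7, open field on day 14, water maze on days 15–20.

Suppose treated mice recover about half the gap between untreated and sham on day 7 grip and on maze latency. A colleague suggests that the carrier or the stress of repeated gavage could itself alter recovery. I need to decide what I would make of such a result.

I picture a treated mouse being scruffed, tubed and released within a minute each day, while its untreated counterpart is left alone. It gets a brief corticosterone surge, which after brain injury I'd expect to be neutral or mildly harmful. It may also get used to handling, which could help in the maze. But all groups are handled for testing, gavage ends about a week before swimming, and habituation seems unlikely to repair half a grip deficit as well.

The mouse also swallows about 13 mg of glycerol, roughly 0.5 g/kg. That is under 1% of its daily calories, although it reaches the low end of osmotic doses used against brain swelling. A mouse clears glycerol quickly, so I'd expect a small, brief osmotic pulse once a day against oedema that lasts for days. I can't exclude a contribution, but halving both deficits would be a lot to ask of it.

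The bacteria, meanwhile, meet oxygen in the tube and syringe. P. copri is a strict anaerobe, so waiting could reduce the nominal 5 × 10^5 live cells per dose. That would weaken a real effect and wouldn't create a false one, though I couldn't assume colonisation.

I'd read the result as a real, partial benefit of the regimen, most likely from the bacterial preparation, with carrier or gavage unlikely to explain that much. Because the comparison strictly tests the whole package and I'm still planning, I'd give the injured controls matching PBS-glycerol gavages, which would make the attribution direct without extra mice.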